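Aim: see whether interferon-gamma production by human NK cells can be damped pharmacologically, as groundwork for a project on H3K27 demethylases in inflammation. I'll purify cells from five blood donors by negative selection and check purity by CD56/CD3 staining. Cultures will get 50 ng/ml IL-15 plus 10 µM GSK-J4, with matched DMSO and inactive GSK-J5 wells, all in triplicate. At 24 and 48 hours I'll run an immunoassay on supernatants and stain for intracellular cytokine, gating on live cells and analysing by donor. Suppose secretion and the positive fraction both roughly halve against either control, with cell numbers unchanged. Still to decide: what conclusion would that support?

GSK-J4 is a cell-permeable ester that is hydrolysed inside cells to GSK-J1, an inhibitor of the H3K27 demethylases JMJD3 and UTX. GSK-J5 is its inactive isomer and controls for general effects of the chemical scaffold, while DMSO controls for solvent. IL-15 keeps NK cells alive and stimulates interferon-gamma production. The immunoassay measures accumulated secretion, and intracellular staining, after a few hours of secretion block in separate wells, measures how many cells are producing at that time.

Could 10 µM simply be killing cells and so lowering the cytokine in the supernatant? That would require substantial cell loss, and numbers are unchanged. The positive fraction also halves among live cells, which a shortage of cells would not explain. Agreement between the readouts likewise argues against assay interference or a mere block of release, which would leave the cytokine inside the cells.

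The result would therefore support the conclusion that GSK-J4 roughly halves IL-15-driven interferon-gamma production by human NK cells in culture, with fewer cells making detectable cytokine. That meets the aim of showing that production can be damped pharmacologically. I'll average the triplicates, treat the five donors as paired replicates, and report the ratio to each control with its confidence interval at both times.

The lack of effect with GSK-J5 is consistent with demethylase inhibition. Establishing which enzyme is responsible belongs to the main project, for which this is a good starting point.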